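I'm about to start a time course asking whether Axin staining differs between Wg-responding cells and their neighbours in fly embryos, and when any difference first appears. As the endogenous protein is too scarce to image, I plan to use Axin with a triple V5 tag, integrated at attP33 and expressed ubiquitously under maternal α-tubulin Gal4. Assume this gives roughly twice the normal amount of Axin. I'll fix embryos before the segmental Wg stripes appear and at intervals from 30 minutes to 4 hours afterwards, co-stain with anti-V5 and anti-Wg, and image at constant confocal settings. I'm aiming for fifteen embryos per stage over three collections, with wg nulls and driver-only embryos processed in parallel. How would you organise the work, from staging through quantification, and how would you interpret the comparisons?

Imagine that we finish with the wrong answer despite clean controls. Driver-only embryos would have exposed background and Wg-channel bleed-through, and wg nulls would have exposed stripes unrelated to Wg. Neither tells us whether the extra Axin altered the response. To mislead us badly, it would have to suppress signalling or swamp its own regulation. Fly embryos generally tolerate a doubling, with patterning defects requiring considerably more, so this is unlikely. Normal Engrailed stripes, cuticles and hatching would confirm it cheaply.

We could also mistake redistribution for a change in amount, since Axin gathered into puncta or at membranes may look brighter or survive fixation better. That is plausible enough to limit claims about stability, but it would still be a real staining difference, which is what we asked about.

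So we can proceed as planned. We take short collections at 25 °C, fix identically, and stage by morphology, from blastoderm before the stripes through roughly stages 10–11. Morphology also stages the nulls, which should carry the same driver and transgene and be identified with a marked balancer. Because wg and attP33 are both on chromosome 2, we should allow time to make a recombinant.

We image matched ectodermal regions and depths without saturation, subtract driver-only background, and align V5 profiles to the Wg stripes. Wg spreads, so we compare cells in and beside each stripe with those farthest away, using equivalent positions in nulls. Each embryo gives one ratio, which largely cancels changing Gal4 output, and we retain the raw intensities to help show which population changed.

A contrast that is absent beforehand, appears after Wg and disappears in nulls shows Wg-dependent regulation of Axin staining. We allow either direction, including a later reversal, and bracket onset between the last uniform stage and the first consistently patterned one.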